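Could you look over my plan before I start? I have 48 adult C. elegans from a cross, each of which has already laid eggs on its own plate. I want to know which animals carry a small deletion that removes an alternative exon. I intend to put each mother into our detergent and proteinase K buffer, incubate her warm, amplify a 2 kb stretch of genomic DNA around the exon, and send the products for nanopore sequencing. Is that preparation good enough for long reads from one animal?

Yes, use your usual lysis. Warm detergent and proteinase K digestion is a concern when you need intact RNA, which can degrade during the incubation without any drop in yield. That work calls for bead milling undigested worms. Your template is genomic DNA, so the state of the RNA has no bearing on your answer, and digestion readily supplies DNA long enough for a 2 kb product.

1. Pick each mother into 5 µL of lysis buffer with freshly added proteinase K, and check that she is in the liquid.
2. Incubate at 60°C for an hour.
3. Heat at 95°C for 15 minutes so that the protease cannot digest your polymerase.
4. Use 1 to 2 µL in a 25 µL PCR. Include a wild-type worm, a known carrier and a tube without template.
5. Check the products on a gel, clean them up and submit them.

Label each tube to match its plate, so that you can recover the offspring of the carriers.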